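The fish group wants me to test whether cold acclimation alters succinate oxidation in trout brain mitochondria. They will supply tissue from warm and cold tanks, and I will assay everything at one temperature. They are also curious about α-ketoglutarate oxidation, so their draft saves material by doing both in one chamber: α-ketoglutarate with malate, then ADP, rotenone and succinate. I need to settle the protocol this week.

I cannot answer both questions in that one chamber, because α-ketoglutarate will still be there when succinate arrives. Rotenone limits oxaloacetate formation from malate, but it leaves aspartate aminotransferase running:

glutamate + oxaloacetate ⇌ α-ketoglutarate + aspartate

Oxaloacetate strongly inhibits complex II. Glutamate clears it, and α-ketoglutarate pushes the other way. That is the likely reason mouse brain mitochondria can lose two fifths or more of their succinate rate on α-ketoglutarate. Both tanks could look alike just because both were inhibited, so the main comparison needs glutamate.

1. I will begin with 10 mM glutamate and 2 mM malate, without α-ketoglutarate, then add 2 mM ADP and 10 mM pyruvate and read the complex I-linked rate.
2. I will add about 1.5 µM rotenone, then 10 mM succinate, and read the plateau, having titrated the doses for trout.
3. I will finish with atractyloside for the non-phosphorylating rate.
4. Each preparation will get a separate α-ketoglutarate run. I will calculate 1 − (succinate rate with α-ketoglutarate / succinate rate with glutamate) and see whether the tank difference depends on the background. Acclimation could change the suppression, so a fixed correction will not do.
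5. I will confirm the result in another glutamate run, with succinate added before rotenone.

Step 4 also tells me whether any of this applies to fish. The evidence is narrow even in mice, and oxaloacetate is only the inferred cause.

If one tank has a specific succinate deficit, I expect unchanged complex I-linked and complex IV rates and a higher ratio of complex I-linked to complex II-linked respiration. I will compare absolute rates too, since respiratory control ratios can hold steady while both component rates fall. Blaming the enzyme itself would take a direct assay. The tanks may still match with glutamate, and then I could reasonably report similar capacity.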